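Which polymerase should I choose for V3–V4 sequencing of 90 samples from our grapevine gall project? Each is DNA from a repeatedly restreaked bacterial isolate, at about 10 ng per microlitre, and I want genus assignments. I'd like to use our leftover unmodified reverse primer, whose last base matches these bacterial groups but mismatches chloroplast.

Reagent contamination worries most people doing 16S work, but your plentiful template will swamp such traces. What catches my eye is a primer that selects through one removable base. An enzyme that trims unpaired ends can undo that selection and readmit the unwanted template. In whole-gall extracts, this can turn almost no chloroplast reads into a large majority. Labs report mixed outcomes, including an unexplained exception in galls, so with tissue you would use Taq or a phosphorothioate bond between the last two bases, and check with a pilot.

For chloroplast to return, though, it has to be in the tube. Your purified isolates contain no plant DNA, so there is nothing to readmit. Use the leftover primer as it is, with whichever high-fidelity mix you normally use for amplicons, and sequence as usual.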